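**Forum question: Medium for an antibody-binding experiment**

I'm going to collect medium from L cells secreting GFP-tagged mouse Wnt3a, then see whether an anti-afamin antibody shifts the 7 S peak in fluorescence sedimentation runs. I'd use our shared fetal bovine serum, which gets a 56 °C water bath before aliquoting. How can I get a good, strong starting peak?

**Best answer:** The size of that 7 S peak depends on how much functional afamin the serum supplies during culture. Preheating serum at 56 °C reduces that supply and shrinks the peak, leaving mostly high-molecular-weight Wnt3a assemblies. Even unheated serum gives only about a third of the signal as afamin complex and about half as large assemblies. Those assemblies still signal, so don't mistake them for dead protein. For your antibody experiment, skip the shared aliquots and grow the cells in unheated serum, or titrate purified human afamin into the culture medium.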